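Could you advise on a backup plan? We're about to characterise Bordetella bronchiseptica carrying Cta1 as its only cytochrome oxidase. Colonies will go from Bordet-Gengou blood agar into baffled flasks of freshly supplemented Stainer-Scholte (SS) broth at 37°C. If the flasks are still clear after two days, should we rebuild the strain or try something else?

Look first at the handover from one medium to another. A physiological state can outlive the surroundings that produced it and decide the next result. Fat from a fasted rat, for instance, fails to show its usual response to angiotensin II even after hours in culture, probably because a signalling protein is depleted.

Your cells' background is blood agar, and this mutant won't grow in SS broth directly from it. You would be rebuilding a sound strain. Once passaged on SS agar, it grows in broth much as wild type does, although the explanation remains open.

Restreak 72-hour colonies on SS agar containing your broth's supplement. Incubate at 37°C until pickable, probably two to three days, then use one colony per starter. Take wild type through the same plates.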